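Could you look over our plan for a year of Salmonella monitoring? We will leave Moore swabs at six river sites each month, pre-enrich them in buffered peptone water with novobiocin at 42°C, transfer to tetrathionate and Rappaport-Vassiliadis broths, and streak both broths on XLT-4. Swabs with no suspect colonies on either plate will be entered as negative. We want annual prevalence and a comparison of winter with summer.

Add one plate from the very first month. On the day you inoculate the broths, streak each pre-enrichment directly onto XLT-4. Both broths can miss Salmonella that is still culturable in that bottle, possibly because stressed river cells tolerate them poorly. You could lose a tenth or more of your positives, and because broth recovery can slump for months, the loss could look like a seasonal decline.

Incubate all plates at 37°C and read them at 24 and 48 hours. Purify up to three suspect colonies and confirm them by PCR or agglutination. A confirmed isolate from any route makes the swab positive. Enter "not detected" only when the direct plate and both broths are negative.

Log each route separately. Every month, divide the positives that both broths missed by all positives, and compare winter with summer both with and without them. This also shows what the plate gains in your river, which is worth knowing because the supporting evidence is narrow. Keep both broths throughout, since direct plating has not been shown to replace them.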